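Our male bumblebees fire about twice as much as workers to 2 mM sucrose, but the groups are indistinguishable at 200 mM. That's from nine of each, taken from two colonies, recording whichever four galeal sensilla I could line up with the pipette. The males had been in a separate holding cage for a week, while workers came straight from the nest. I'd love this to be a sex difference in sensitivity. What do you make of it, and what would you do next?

It could be real, but sex is confounded with housing, and feeding or age could explain it. Hair choice could too: in B. terrestris workers, A-type hairs 4 to 6 from the tip tend to fire more to water, with spikes like the sugar neuron's, so sampling more of those in males could inflate the 2 mM response. Agreement at 200 mM may just reflect saturation.

First compare water counts, if you have them, and check each colony separately. If males are equally elevated in water, the gap probably isn't sucrose sensitivity.

Then cage newly emerged males and workers identically for a week, starve both for two hours, and record the same mapped hairs with water and 0.5, 2, 5, 20, 50 and 200 mM. Use hairs 1 to 3, checking they're quiet in males too, since sugar can suppress water firing and make blank subtraction misleading. Aim for twelve per sex across at least three colonies, alternating sexes. Lower per-bee EC50s in males across colonies would support your claim.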